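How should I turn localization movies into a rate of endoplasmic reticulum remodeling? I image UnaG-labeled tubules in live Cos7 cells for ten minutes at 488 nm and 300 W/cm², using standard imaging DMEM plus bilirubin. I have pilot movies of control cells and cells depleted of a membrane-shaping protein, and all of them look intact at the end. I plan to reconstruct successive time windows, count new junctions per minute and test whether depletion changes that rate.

**Accepted answer:** Counting junctions in those movies could give you a falsely low rate and hide a real difference between your groups. Prolonged light at that intensity freezes unprotected cells without necessarily changing their shape. In air, UnaG also switches off so quickly that many molecules go undetected, leaving gaps that can pass for broken connections.

Record again with an oxygen scavenger plus bilirubin. Although the dark step is a photo-oxidation, blinking continues for more than 15 minutes, with about fivefold slower off-switching and more photons per event. The cells are protected as well.

1. Start from phenol-red-free, high-glucose DMEM with 2% w/v glucose. Include 75 mM HEPES at pH 8, because glucose oxidase generates acid.
2. When the dish is ready to image, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. Use a generous volume, and skip ultraviolet activation.
3. Stay near 300 W/cm². The emitting fraction is k_on/(k_on + k_off), where k_on ≈ 0.12 × bilirubin in µM and k_off ≈ 0.02 × intensity in W/cm², both per second. That gives about 0.6%. Cut the bilirubin first if emitters overlap.
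4. Choose your frame rate, remembering that exposures above 150 ms capture around 1,200 photons per event and shorter ones sacrifice precision. Use high-density analysis for one-second windows.
5. Count junctions over matched periods in both groups. Localizations will drop to roughly half before plateauing, so avoid reading that decline as lost tubules.
6. Put growth medium back, and monitor illuminated and unilluminated cells for several hours for internal motion, morphology and viability staining.
7. Confirm that photon counts exceed those in scavenger-free medium.

Expect Cos7 cells to survive over three hours after up to 15 minutes of exposure. The evidence is narrow, however, and does not show that remodeling stays normal without oxygen. Check your depleted cells separately, and use gentle conventional imaging to compare movement in this buffer and in growth medium before calling the rates physiological.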